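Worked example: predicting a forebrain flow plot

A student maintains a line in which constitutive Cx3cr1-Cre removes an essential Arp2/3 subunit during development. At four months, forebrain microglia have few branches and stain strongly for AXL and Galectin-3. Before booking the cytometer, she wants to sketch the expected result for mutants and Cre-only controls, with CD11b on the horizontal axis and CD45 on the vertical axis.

She should draw two mutant clouds at roughly control height, one overlapping the controls and one far to the left. A single cloud moving up and right borrows an expectation from inflammation, whereas these reactive cells can keep low CD45 and lose substantial CD11b.

The sketch is provisional because the supporting evidence is sparse. To test it, she should display all live CD45-positive singlets negative for CD3, CD19, Ly6C and Ly6G, without requiring CD11b. If two CD45-low clouds appear, she should gate both and record each mouse's CD11b-low share of their combined count.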